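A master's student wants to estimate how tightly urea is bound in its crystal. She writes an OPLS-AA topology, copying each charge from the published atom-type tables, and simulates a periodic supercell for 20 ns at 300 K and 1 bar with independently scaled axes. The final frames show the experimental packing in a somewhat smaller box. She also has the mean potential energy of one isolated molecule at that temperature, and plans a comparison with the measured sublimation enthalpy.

**1. When would this comparison mislead?**

It misleads when the lattice has been lost. LigParGen's "OPLS-AA" calculates much stronger charges for urea, apparently producing a dense amorphous solid whose cohesive energy still looks reasonable.

**2. Does that concern apply to her?**

No. Her charges came from the atom-type tables, so she has the original force field, and her packing survived as expected.

**3. How should she proceed?**

She should calculate E(crystal)/N − E(isolated molecule) from mean potential energies, with N molecules in the supercell, and compare its magnitude with the sublimation enthalpy as planned.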